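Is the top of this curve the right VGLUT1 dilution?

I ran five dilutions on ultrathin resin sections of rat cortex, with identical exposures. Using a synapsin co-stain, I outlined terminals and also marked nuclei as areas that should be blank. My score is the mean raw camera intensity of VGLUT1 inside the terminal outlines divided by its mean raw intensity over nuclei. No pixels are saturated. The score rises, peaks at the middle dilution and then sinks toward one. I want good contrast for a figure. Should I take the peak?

Yes, take the peak. It measures the contrast you want.

There is a similar-looking titration in which hunting for a peak goes wrong. It arises when software normalizes each image, filters puncta by size and reports the fraction of surviving puncta that lie at synapses. Synaptic and nonsynaptic puncta can then drop out together with dilution, so the fraction looks healthy even when most synapses are missed. In that analysis, you would choose by detected synapses per volume.

Your score uses raw intensities, in regions drawn independently of VGLUT1. A terminal that fades stays in your average and pulls it down, while camera offset and autofluorescence remain. Overdilution therefore pushes your ratio toward one, where you can see it. At the concentrated end, specific sites approach saturation while nonspecific staining keeps rising, which also lowers the ratio.

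Average terminal intensity divided by nuclear intensity over several fields per dilution, and use the dilution with the highest value. Look at a section without primary antibody as your routine control, then make the figure.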